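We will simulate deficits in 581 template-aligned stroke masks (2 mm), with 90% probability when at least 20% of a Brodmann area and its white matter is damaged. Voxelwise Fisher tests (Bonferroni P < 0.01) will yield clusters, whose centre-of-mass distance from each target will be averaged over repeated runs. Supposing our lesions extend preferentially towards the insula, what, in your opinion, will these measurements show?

Expect clusters to be displaced systematically from their targets towards the insula, probably by many millimetres, with the amount varying between areas.

Lesions that damage a target also tend to damage tissue on its insular side. Those voxels become associated with the deficit despite having no causal role, and separate Fisher tests cannot tell the difference. Bonferroni correction and repeated runs control chance findings but leave this bias intact.

Could using the centre of mass create the error? Thresholding affects the exact distance, and the peak voxel may lie closer, but the consistent direction comes from lesion anatomy. Since researchers interpret the whole significant cluster, its centre fairly measures that mislocalisation.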